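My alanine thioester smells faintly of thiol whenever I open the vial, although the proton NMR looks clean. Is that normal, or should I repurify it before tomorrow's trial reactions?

Yes, that's normal, and with a clean proton NMR I'd use it tomorrow without repurifying. Your nose detects volatile thiols at levels far below anything NMR can see, so a trace left from the synthesis or from slight hydrolysis is enough to smell. That much won't affect your trials, which will release thiol anyway.

Let the vial warm to room temperature before opening it in the hood, then store it dry and tightly capped at −20 °C. Make the solution just before use and check the pH once everything is mixed, since aminoacyl thioesters hydrolyse in water and their salts can acidify a weak buffer.

If the smell becomes much stronger or the solid turns sticky, rerun the NMR and look for free alanine, most easily seen as a second methyl doublet. I'd only repurify if that exceeds about 5%.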